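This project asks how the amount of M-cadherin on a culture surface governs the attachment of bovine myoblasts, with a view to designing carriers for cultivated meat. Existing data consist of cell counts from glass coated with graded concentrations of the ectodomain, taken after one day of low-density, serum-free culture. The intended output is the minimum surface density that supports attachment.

We will estimate the minimum only from new surfaces passivated with polyethylene glycol (PEG), because attachment to glass, apparently through cell-shed proteins, can obscure a coating's contribution. M-cadherin will be anchored by a membrane-proximal His tag to nickel-bearing linkers on hexagonally arranged gold nanodots. Counts will be plotted against density, calculated as 1.155 × 10⁶/d² molecules/µm² for spacing d in nanometers, assuming single occupancy. A batch will qualify only if its PEG-only control remains essentially cell-free throughout. Since other groups' findings disagree, bare glass will be included to test for background in our myoblasts.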